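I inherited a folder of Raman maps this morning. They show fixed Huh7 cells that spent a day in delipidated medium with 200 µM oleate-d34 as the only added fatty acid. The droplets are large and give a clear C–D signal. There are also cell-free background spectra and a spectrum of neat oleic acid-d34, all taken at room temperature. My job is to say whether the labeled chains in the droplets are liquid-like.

My instinct is to compare the droplets with the neat fatty acid, so I should consider whether it can represent them. Fatty acid references cause trouble when cells are loaded with palmitate. Saturated chains can then pack into ordered droplets whose narrow band is missed by palmitic acid-d31/oleic acid blends. For that experiment I would prepare a DPPC-d62/DOPC phospholipid series.

These cells received only oleate, though. Its cis double bond hinders packing, and oleate-rich triglyceride is fluid at room temperature. There is no saturated load to order the droplets, and a single liquid reference has no mixing problem. It also carries the same labeled chain as my cells, which DPPC-d62 does not.

I will use the reference already in the folder. I will subtract background, crop to 2000–2300 cm⁻¹, remove the slope and normalize. Then I will overlay the spectra and compare peak position and width, judging differences against the scatter among replicates. If the droplets show a similarly broad band in about the same place, I will report the chains as liquid-like.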